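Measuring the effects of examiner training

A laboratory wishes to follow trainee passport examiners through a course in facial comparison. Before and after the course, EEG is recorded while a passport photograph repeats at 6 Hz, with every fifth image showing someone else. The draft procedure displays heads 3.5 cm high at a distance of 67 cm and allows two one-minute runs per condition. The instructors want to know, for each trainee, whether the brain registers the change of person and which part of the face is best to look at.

Begin with the size of the face, since it matters more here than any adjustment to the cross. These heads subtend 3°. Although that brings every feature near the fovea, the identity response becomes much weaker, possibly because fine detail is hard to extract at a glance. Roughly one trainee in seven would be significant at all of five fixation positions, with no assurance that position had stopped mattering.

1. Enlarge the faces to at least 6.7°. Height equals 2 × distance × tan(angle/2), giving about 7.9 cm here. Amplitude levels off around 6.7–8.5°.
2. Forecast the yield. With detection rate p in each of k conditions, p^k conservatively estimates the share significant throughout. Take p as about 0.85 for the enlarged faces, which gives a little under half across five conditions.
3. Record with fixation on each eye, just below the nasion, on the nose and on the mouth. If time allows only one, use 6.7° just below the nasion and expect to miss about 15% of trainees.
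4. Choose harmonics of the 1.2 Hz identity change from the group spectrum, excluding multiples of 6 Hz. For each trainee and condition, sum spectral segments centered on them and pool occipitotemporal electrodes.
5. Calculate z = (target amplitude − noise mean)/noise SD. Estimate noise from about 20 neighboring bins, leaving out the adjacent bins and the two most extreme. Require z > 1.64.
6. Set aside any size at which most trainees fail somewhere. Otherwise, mark a position as preferred if its baseline-corrected amplitude exceeds the trainee's median by 2.5 scaled median absolute deviations.
7. Repeat recordings to confirm preferences, and try other positions before calling anyone a weak discriminator.

The 6 Hz response confirms visual synchronization only, since it survives even when faces are too small. These expectations apply to young adults with unmonitored gaze, and support for the nasion placement is thin. Pilot the actual photographs, and lengthen recordings if detection is low.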